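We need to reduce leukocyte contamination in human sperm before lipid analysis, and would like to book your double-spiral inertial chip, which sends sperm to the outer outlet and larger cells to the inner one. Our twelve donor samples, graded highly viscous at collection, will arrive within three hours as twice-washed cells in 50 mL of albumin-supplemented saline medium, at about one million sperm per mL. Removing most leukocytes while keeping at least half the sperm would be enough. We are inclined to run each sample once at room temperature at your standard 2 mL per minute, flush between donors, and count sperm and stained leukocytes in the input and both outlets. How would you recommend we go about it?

High viscosity at collection matters only if it reaches the chip, where it would upset the balance of inertial lift and secondary flow that sorts the cells. That viscosity belongs to the seminal plasma. Even if two washes left 0.1 mL behind, it would make up just 0.2% of the 50 mL, so we can expect these suspensions to flow like ordinary medium.

Crowding could push cells into the wrong outlet, but a million sperm per mL, at a few tens of femtolitres each, occupy only a few thousandths of a percent of the volume. They sit about 100 µm apart and should focus largely independently. Nor can swimming compete, since sperm manage tens of micrometres per second, while 2 mL per minute through channels of this kind moves them at tens of centimetres per second or more.

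We could mistake dilution, or cells lodging in the tubing, for successful separation. However, counts from the input and both outlets, multiplied by their volumes, will show where the cells went, and staining distinguishes leukocytes from immature germ cells. Flushing deals with carryover between donors. Half of each input would leave about 25 million sperm, ample for most lipid analyses.

That leaves time. Each run takes 25 minutes, so twelve need five hours plus flushing. Albumin can accept sperm cholesterol and leukocytes can release oxidants, but both processes are slower at room temperature than at 37°C. The cells are also dilute, and albumin itself scavenges oxidants, so the queue gives us little reason to redesign a routine clean-up.

We recommend running the samples as you propose, once each at 2 mL per minute at room temperature, with the flushes and counts you describe. We are reasonably confident that this will remove most leukocytes while keeping at least half the sperm.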